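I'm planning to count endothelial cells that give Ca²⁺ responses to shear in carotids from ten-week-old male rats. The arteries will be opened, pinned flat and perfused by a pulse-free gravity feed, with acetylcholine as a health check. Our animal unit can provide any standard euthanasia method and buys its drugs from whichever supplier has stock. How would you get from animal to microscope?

Most people would fear movement artefacts, but pinned tissue and a steady feed should take care of those.

I'd look harder at the purchasing. When suppliers are treated as interchangeable, anything their specifications leave open can change between orders, and the result changes with it. Clinical microbiologists see one bacterial isolate test positive for oxidase with one maker's product and negative with another's. Nobody knows why, and the usual control strains give no warning.

For you, the variable product would be an injected euthanasia drug, and the uninformative control would be acetylcholine. Your arteries could seem to lose their shear sensitivity with a new delivery. Specifically, after 200 mg/kg pentobarbital as Pentoject, hardly any cells respond to flow, whereas after Euthatal essentially all do. The suppression outlasts loading and washing, yet most cells still answer acetylcholine. The evidence is from one laboratory, and excipients are only a possible explanation.

Ask for rising CO₂ at the approved fill rate, followed by femoral exsanguination to protect the neck. Dissect into fresh saline with 5 mM glucose and 2 mM pyruvate. Test flow at 2–2.5 dyn/cm² without agonist, expecting nearly every cell to respond, and test 100 nM acetylcholine separately. Should you ever need pentobarbital, record the brand, batch and excipients, and check its flow responses against CO₂ in a few rats before accepting it or any replacement.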